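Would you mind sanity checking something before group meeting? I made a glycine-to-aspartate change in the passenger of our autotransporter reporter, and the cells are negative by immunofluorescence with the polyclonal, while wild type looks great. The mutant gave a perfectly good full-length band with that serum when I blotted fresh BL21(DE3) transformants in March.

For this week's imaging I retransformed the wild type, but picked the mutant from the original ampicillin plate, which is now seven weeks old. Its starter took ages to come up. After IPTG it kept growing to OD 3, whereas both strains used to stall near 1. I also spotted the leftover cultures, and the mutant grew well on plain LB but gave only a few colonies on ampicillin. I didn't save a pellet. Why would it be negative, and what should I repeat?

Your mutant culture had almost certainly lost its plasmid, so this experiment says nothing yet about the substitution. The ampicillin spots are the strongest evidence, and growth to OD 3 fits cells that weren't expressing anything. Few healthy carriers probably survived on the old plate, and once their beta-lactamase cleared the ampicillin, plasmid-free cells took over.

Retransform both plasmids into BL21(DE3) together, with empty vector, and take two or three fresh colonies each. Use 100 µg/mL carbenicillin, plus 0.5% glucose in plates and starters to limit leaky expression. Spin down the starters, dilute into fresh selective medium without glucose, and induce as before. Plate dilutions with and without antibiotic just before induction, expecting similar counts, and freeze uninduced and induced pellets so you can blot the cultures you image.

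If the band is missing despite plasmid retention, sequence the plasmid. If it returns but staining stays negative, a real export defect becomes plausible, since March's blot showed only that the protein was made. Test that with proteinase K on intact cells, including a periplasmic control, and try induction at 25°C. If the passenger is digested while the control survives, it is exported. One substitution can abolish even polyclonal staining while the denatured protein blots normally, probably because an altered fold hides the epitopes. In that case, confirm by staining for a small tag inserted away from the mutation.

For group meeting, show the spot plates and call the imaging inconclusive because of plasmid loss.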